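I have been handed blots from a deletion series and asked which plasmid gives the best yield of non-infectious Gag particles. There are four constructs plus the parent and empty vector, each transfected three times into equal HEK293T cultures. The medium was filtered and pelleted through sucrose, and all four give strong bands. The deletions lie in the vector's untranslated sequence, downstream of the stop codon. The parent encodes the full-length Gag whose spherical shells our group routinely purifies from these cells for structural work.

Can I take these bands as a measure of yield? The time to worry is when Gag itself has been altered. A protein missing an assembly domain can reach the pellet in bulk without forming particles, perhaps on shed membrane, and then it takes electron microscopy to find out what was made.

Here, though, every deletion is beyond the stop codon. All five plasmids encode the same intact protein, which we already know forms shells in these cells. The edits may change how much is made, but they remove no domain. Pelleting is the right comparison, and I see no need for new imaging.

I will check that the bands are unsaturated and the empty-vector lane is blank, then express pellet Gag per culture as a percentage of the parent within each transfection. I will also calculate 100 × (construct pellet/lysate) / (parent pellet/lysate), using the same antibody throughout, to separate expression from release. Then I will recommend the plasmid with the highest consistent yield, or keep the parent if the differences fall within replicate scatter.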